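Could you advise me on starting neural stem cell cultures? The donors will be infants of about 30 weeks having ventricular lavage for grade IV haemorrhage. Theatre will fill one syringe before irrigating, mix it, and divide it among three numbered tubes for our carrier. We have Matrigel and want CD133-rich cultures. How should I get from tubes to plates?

Numbered portions make me ask whether they left the body at different stages. When a cavity is drained and then rinsed, whatever has collected there may leave early, so later portions can be poorer. That is probably why ventricular lavage gives cultures with less than half the CD133-positive share of the initial fluid.

Your tubes, however, all come from one mixed syringe drawn before irrigation, so their contents are alike. Combine all three and spin at 370 × g for 10 minutes. Resuspend in neural stem cell medium with 20 ng/mL each of EGF and FGF2 and 10 ng/mL LIF, plate on Matrigel, and change the medium at 24–48 hours.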